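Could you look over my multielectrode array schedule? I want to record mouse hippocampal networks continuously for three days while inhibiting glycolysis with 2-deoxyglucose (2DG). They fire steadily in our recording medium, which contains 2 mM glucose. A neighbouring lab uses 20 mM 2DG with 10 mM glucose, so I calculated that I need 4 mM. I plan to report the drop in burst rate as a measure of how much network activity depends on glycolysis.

Your medium has only a fifth of your neighbours' glucose. Matching their proportions will not necessarily match their survival: at 1:2, neurons die more as both sugars are lowered. Steady firing without 2DG cannot tell you whether 2 mM is enough with it, and your electrodes would register dying neurons as reduced bursting.

1. Make 10 mM glucose with 20 mM 2DG your first candidate, recording its baseline in 10 mM glucose.
2. Before committing arrays, test 10/20, 5/10 and 2/4 mM in sister cultures with matching density and medium volume. Include each glucose level alone, plus controls substituting mannitol for 2DG.
3. Count propidium iodide-positive nuclei as a fraction of Hoechst-positive nuclei on days two, three and four. Use independent preparations, since there is too little evidence to borrow a safe threshold.
4. Keep a mixture whose death matches its control. If none does, try more glucose.
5. Confirm that this exact mixture lowers NADH/NAD+ after about two hours.

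You can then record knowing that the treatment inhibits glycolysis while leaving the network alive.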